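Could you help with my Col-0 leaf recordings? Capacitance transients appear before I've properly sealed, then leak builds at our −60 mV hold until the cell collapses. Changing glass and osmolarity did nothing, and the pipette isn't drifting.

Those transients most likely mean you're breaking in before the seal is complete, and in these cells a negative hold then often makes inward current grow until they die. Check their size: tens of picofarads means whole-cell access, whereas a fast transient of a few picofarads is just the pipette.

With glass and osmolarity already tested, I'd try these in order:

- Change the hold. Set the command to 0 mV before contact, release positive pressure and wait 30 seconds before using minimal suction. When the cell opens, release suction and let the current decline and stabilise, usually within ten minutes. Check input resistance and access with small steps, since even a poor seal passes little current near zero. Keep negative pulses to about a second, with 20 to 30 seconds at 0 mV between sweeps. Potassium channels stay open there, so leave leak subtraction off.

- The membranes may be fragile from digestion. Compare your usual preparation with half the digestion time or half the pectinase, include 0.1 to 0.5% BSA, and wash gently at 100 g. Use unstressed plants about four to five weeks old.

- The seal may be forming too slowly. Use 10 mM calcium in the bath, then perfuse your recording solution after sealing.

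The 0 mV hold may not rescue every preparation, so first compare drift and survival in a few cells at 0 and −60 mV. Survival only at zero implicates the hold. If both groups fail, stay at 0 mV and try the milder digest, then raise calcium.

If none settle, try a fresh enzyme lot and another batch of plants.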